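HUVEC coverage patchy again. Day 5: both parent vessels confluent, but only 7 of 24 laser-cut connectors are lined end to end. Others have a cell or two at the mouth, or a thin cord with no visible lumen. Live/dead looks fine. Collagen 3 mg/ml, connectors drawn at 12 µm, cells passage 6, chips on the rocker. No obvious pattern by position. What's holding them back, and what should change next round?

My best bet is that the connectors are too narrow. At 12 µm, one HUVEC can plug the mouth or fill the tunnel as a cord, and the real bore may be smaller than drawn. Debris or incomplete cuts come next, then weak flow, since rocking both parents equally puts little pressure across the connectors.

I'll first run 1 µm beads from one parent in the current chips. Empty connectors that exclude beads suggest blockage, while those that pass them point to size or flow.

Next round:

1. I'll cut 12, 20 and 30 µm connectors on each chip, with flared mouths, and measure width and height before seeding, once any bubbles have cleared.
2. I'll flush, check with beads and recut any blocked ones. If many are shut and I cut on the day of casting, I'll compare with gel kept hydrated for about 24 hours first, since channels in freshly set collagen can close as the laser's bubbles collapse.
3. Half the chips will be oriented or plumbed so rocking raises one parent's reservoirs above the other's, driving flow across.
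4. I'll use passage 3 to 4 cells if available, tilting for 15 minutes per side at seeding to bring them to the mouths.

On days 3 and 5, I'll score both lining and fluorescent dextran filling, so cords don't count as successes. If wide, open connectors still stay bare, I'll shorten them and try 250 to 500 nM S1P to encourage entry. If 12 µm is essential, I'll taper down to a short neck.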